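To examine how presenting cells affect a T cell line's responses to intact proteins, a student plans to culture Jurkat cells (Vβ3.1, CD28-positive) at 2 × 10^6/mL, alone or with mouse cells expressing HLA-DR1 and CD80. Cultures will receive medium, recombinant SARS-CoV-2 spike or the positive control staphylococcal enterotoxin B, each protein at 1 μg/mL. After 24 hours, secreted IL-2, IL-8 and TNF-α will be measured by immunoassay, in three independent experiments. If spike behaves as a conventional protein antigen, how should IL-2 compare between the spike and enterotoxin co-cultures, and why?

I start with what each protein needs in order to trigger this receptor. A conventional antigen must be processed into peptides, loaded onto DR1 and recognised by a matching T cell receptor. These Jurkat cells are clonal, and I have no reason to think their receptor recognises a spike peptide. Enterotoxin B binds intact to class II outside the groove and engages particular Vβ regions. DR1 presents it well, human Vβ3.1 is responsive, and CD80 supplies costimulation through CD28. Ordinary Jurkat carries Vβ8, so the stated Vβ3.1 matters.

Could a single Vβ give me a false negative despite a working control? It could if I were trying to exclude superantigen activity in spike, since that might involve another family. But I am asked to assume spike is conventional, so this limits the interpretation of a negative without changing the prediction.

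Next I wonder what else the materials do. Recombinant spike may carry endotoxin or a purification tag, but Jurkat responds poorly to endotoxin, and neither supplies the receptor signal needed for substantial IL-2. The mouse cells bring foreign surface molecules, and DR1 could conceivably be recognised as an alloantigen, but the medium-only co-culture captures that background, along with any effect of serum or plastic. Mouse cytokines should not register appreciably in human-specific assays. None of these is likely to approach a superantigen response.

I therefore expect strong IL-2 secretion in the enterotoxin co-culture and little or none with spike, at about the level of the medium-only co-culture. The enterotoxin bridges DR1 and Vβ3.1 regardless of peptide specificity, whereas processed spike finds no matching receptor, and CD80 alone cannot compensate. Without presenting cells, I expect both proteins to give little or no IL-2.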